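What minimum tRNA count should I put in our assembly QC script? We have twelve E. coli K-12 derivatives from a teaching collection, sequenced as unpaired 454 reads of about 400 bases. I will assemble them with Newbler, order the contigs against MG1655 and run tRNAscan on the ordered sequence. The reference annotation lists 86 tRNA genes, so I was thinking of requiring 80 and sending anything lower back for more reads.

Best answer: Expect about 46, because a cutoff of 80 would fail good drafts. Repeats longer than your reads break contigs, and the tandem tRNA arrays at those breaks tend to vanish whole, without leaving even one copy of each gene. Most tRNAs in rRNA operons disappear too. Start with a window of about 39–53. It is not a validated threshold, so recentre it on the median of several trusted assemblies processed identically. Don't order more of the same reads for a low count, since they still won't span the repeats.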